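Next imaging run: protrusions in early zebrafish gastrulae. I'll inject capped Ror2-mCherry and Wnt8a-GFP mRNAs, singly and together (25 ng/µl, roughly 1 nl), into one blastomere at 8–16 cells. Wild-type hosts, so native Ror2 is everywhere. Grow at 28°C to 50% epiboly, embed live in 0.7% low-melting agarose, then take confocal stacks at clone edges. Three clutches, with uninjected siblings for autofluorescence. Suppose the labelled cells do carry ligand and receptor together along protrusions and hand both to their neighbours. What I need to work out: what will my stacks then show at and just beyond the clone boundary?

Injected mRNA is inherited mainly by that blastomere's descendants, giving a fluorescent clone among dark host cells. Native Ror2 is untagged, so mCherry outside the clone marks receptor made by the clone.

Could the dose make these embryos too abnormal to read? It is about 25 pg per mRNA, a modest amount confined to a minority of cells. Excess Ror2 mainly disturbs convergence and extension, which get going after 50% epiboly, so that is unlikely to distort what I image.

In co-injected embryos, I should see red clone membranes and thin protrusions carrying puncta that are both green and red, often at the tips. Just beyond the boundary, there should be discrete double-positive puncta on or inside otherwise dark neighbours, mostly within a protrusion's reach, roughly one to a few cell diameters. Stepping through z should show some fully detached from donor protrusions. Single injections should give puncta in only the matching channel, and uninjected siblings should lack comparable spots. The signature of joint handover will be those detached two-colour puncta in unlabelled cells.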